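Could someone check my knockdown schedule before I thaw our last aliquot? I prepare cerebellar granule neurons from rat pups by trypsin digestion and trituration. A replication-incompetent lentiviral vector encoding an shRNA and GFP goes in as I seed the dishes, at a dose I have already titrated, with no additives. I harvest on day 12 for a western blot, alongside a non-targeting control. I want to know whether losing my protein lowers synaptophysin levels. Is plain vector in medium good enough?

Plain vector in medium is the standard gentle approach, and its weakness is that it can miss neurons that have already matured in the dish. Over time they lay down a matrix rich in hyaluronan, which appears to hold lentiviral particles away from the membrane. People who must transduce at that stage can include fresh hyaluronidase at 10–30 U/mL and leave it with the vector for two days or more, reaching extra neurons with no detectable rise in death.

Your vector goes in at seeding, though. Those cells have just been digested out of tissue and have yet to build that covering. Day 12 is only your harvest date, and matrix that forms after the vector has integrated cannot undo delivery.

So yes, thaw the aliquot and follow your schedule at the titrated dose. Match the dose for the non-targeting control, check GFP before lysis, and confirm knockdown on the blot. Leave the enzyme out, since it has no established barrier to clear and could itself affect the synapses you are studying.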